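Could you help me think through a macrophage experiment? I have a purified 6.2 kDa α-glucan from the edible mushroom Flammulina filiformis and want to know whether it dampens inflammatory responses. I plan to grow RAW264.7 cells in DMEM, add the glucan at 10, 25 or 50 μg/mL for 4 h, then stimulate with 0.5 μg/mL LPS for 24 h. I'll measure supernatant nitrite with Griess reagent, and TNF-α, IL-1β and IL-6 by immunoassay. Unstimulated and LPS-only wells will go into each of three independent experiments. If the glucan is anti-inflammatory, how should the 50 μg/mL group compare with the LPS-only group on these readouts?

My first thought is that fewer living cells would also mean less nitrite and cytokine. To mimic a substantial effect, though, the glucan would have to remove a similarly substantial share of the macrophages. That seems unlikely for a purified edible-mushroom α-glucan at 50 μg/mL, roughly 8 μM. A parallel viability measurement would document this, but I don't expect toxicity to drive the result.

I also wonder whether each readout has room to fall. This LPS dose should induce nitrite, TNF-α and IL-6 strongly. IL-1β is weaker because RAW264.7 cells lack the inflammasome adaptor ASC, and the protocol supplies no second signal. They make the precursor but release little, so the immunoassay may detect only a small amount. That limits one readout without undermining the other three.

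If the glucan is anti-inflammatory, I expect the 50 μg/mL group to have less nitrite, TNF-α and IL-6 than LPS alone, probably with the largest reduction of the three doses, while remaining above unstimulated wells. IL-1β should also fall if LPS raises it measurably. If it sits near the detection limit, I would measure pro-IL-1β in lysates rather than count that against the glucan.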